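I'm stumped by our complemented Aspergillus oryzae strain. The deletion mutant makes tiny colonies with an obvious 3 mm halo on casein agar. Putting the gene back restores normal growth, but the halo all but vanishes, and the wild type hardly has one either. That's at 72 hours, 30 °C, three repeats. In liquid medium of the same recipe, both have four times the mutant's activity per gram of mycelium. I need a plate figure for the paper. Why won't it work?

Your complementation looks fine, since the strain matches the wild type in both assays. Most likely both are growing over their own halos. You only see clearing that runs ahead of the colony edge, so a fast colony can hide plenty of digestion, while a tiny one shows a ring with much less enzyme.

Check your existing plates from below, then scrape or wash off a wild type colony. Clear agar underneath supports this. Flooding with 10% trichloroacetic acid sharpens faint zones by whitening the undigested casein, but do it last, as it ends the assay.

For the figure, let the halos develop in the cold, which essentially stops the colonies while secreted enzyme keeps diffusing and digesting. Spot equal inocula, say 1,000 conidia in 2 µl, and grow for 3 days at 30 °C. Mark the colony edges, then hold the plates at 4 °C for 7 days, protected from drying, before flooding and photographing. Show all three strains well spaced on one plate, and report the schedule and both colony and zone diameters. Avoid relying on their ratio, which flatters tiny colonies.

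If the halos stay narrow, restrict spreading with Triton X-100. Try 0.05, 0.1 and 0.2% alongside plain plates, and photograph daily from 48 to 96 hours. Choose the lowest concentration that keeps the wild type compact, and check that the mutant tolerates it, as sick strains can be sensitive to detergent.

If the agar under the wild type is still opaque, secretion may really be lower or later on plates, since A. oryzae regulates proteases differently in surface and submerged culture. In that case, reduce any glucose or ammonium in the recipe, as both can repress production, and read the compact colonies later.

The most dependable fallback, which I'd run in parallel, is a well diffusion plate. Put about 50 µl of sterile culture filtrate from each strain into 6 mm wells in casein agar, diluted to represent equal mycelial dry weight, with a boiled filtrate control. Incubate overnight at 30 °C. Expect a modest difference in diameter, because zone size rises roughly with the logarithm of activity.

Any of these plates beside your liquid assay graph would make a convincing figure. Keep the original plate too, as it shows the growth rescue, and explain the mutant's halo in the legend.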